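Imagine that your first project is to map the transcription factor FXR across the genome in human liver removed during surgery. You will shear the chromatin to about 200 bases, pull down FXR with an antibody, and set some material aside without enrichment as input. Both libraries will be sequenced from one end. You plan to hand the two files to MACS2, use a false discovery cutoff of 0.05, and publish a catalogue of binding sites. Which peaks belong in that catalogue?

Most of you would take whatever comes out, since input is supposed to remove false peaks. But a control can also add them. In one human liver FXR dataset, MACS2 at this cutoff calls roughly eight times as many peaks with input as without. Whether deep, well-matched inputs do this too is unsettled, and one extra run tells you what yours does.

Start by fixing the fragment length with `--nomodel --extsize 200`. This changes little when the automatic estimate is close, but in a mouse liver FXR dataset with a nonspecific antibody control, a far too short estimate inflates the list about sixfold.

Now comes the step that matters most. Call peaks twice at `-q 0.05`, once with `-c input.bam` and once without, leaving every other setting alone. Strip blacklisted regions, the known artifact sources, from both lists.

Then compare positions, because even a falling total can conceal additions. The command `bedtools intersect -v -a with.bed -b without.bed` gives you the added peaks, and swapping the files gives you the removed ones. If few are added, keep the input.

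If many are added, look at how deeply the input was sequenced. Then calculate the fraction of added peaks containing the FXR binding motif, and do the same for random regions matched in length and GC content. Why not just look at height? Because noise peaks were also selected for having many reads. Look at the removed peaks as well, where a matching pileup in the input points to an artifact.

When the additions are clearly richer in the motif than the random regions, keep the input list. When they are mostly flat and motif-poor, the first thing to try is a better control, or the no-control list with input pileups screened out. Publish that replacement if it retains established targets, such as NR0B2, and does better under the same inspection.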